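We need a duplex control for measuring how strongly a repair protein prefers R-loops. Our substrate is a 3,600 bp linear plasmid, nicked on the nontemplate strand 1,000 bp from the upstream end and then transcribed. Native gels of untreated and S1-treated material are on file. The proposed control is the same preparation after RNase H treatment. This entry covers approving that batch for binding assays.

RNA removal does not guarantee duplex DNA. The flap released at the nick can form hairpins and leave the template bare, so the protein could bind a gapped fork in your supposed duplex control.

1. Verify near-complete nicking and predict flap folding, since stronger folding tends to favor forks.
2. Find an S1 dose that barely cuts nicked, untranscribed DNA, because bare nicks are also targets.
3. Treat nicked and unnicked samples, transcribed and untranscribed, with buffer, S1, RNase H, or both together. Simultaneous digestion catches temporary gaps.
4. Look on a native gel for a 1,000 bp band and a smear around 2,400–2,500 bp. Their enhancement by RNase H indicates gaps of 100–200 nucleotides.
5. Confirm loss of the S9.6 supershift, which distinguishes residual DNA structure from undigested hybrid.
6. Repeat S1 probing after your binding assay's usual delay, because gap lifetimes are unknown and some flaps may reanneal.
7. Reject the batch if excess cleavage remains. Use nicked, untranscribed DNA as the duplex reference, since its strand was never displaced.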